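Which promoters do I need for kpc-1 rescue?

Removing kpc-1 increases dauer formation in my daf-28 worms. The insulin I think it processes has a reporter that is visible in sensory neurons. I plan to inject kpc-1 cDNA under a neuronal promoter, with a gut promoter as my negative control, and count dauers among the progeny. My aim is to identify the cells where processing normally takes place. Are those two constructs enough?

Best answer: Convertases pass through the secretory pathway and may meet precursors after release, so the tissue that gives rescue need not be the one where cleavage happens. Your gut construct could work at least as well as the neuronal one, and neither outcome would locate normal processing.

Don't count on gut rescue, though. Support for it is limited, and labs disagree for unknown reasons. For other phenotypes, convertases can rescue completely from certain neurons and fail from gut or other neurons. You have to check in your own assay.

Keep daf-28 out, since losing a redundant ligand exposes defects that a convertase single mutant can hide. Map kpc-1 and your insulin with separate reporters in their genomic context. Expect KPC-1 in both neurons and intestine.

Then make the two most important changes. First, treat neurons, gut and a tissue where you detect no KPC-1 as three experimental groups, with array-negative siblings as the negative controls. Second, delete endogenous kpc-1 from each native tissue and confirm rescue at single copy. Removal tells you where the enzyme is needed, whereas an array may work through overexpression.

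Score each line as (M − T)/(M − B). M is the double mutant's dauer frequency, T is the transgenic frequency, and B is that of daf-28 alone. Measure expression before calling one tissue better. Check your promoters with something cell-bound, such as the insulin receptor, which should rescue its own mutant's dauer phenotype from gut but not neurons.

If a distant tissue rescues, delete your insulin and see whether rescue disappears, since other substrates could contribute. Also blot tagged insulin from rescued worms alongside enzyme-null and uncleavable samples. Use both non-reducing and reducing gels, as the latter alone can hide a failed cut far from a terminal tag. Even a cleaved band will not prove that cutting happened outside cells.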